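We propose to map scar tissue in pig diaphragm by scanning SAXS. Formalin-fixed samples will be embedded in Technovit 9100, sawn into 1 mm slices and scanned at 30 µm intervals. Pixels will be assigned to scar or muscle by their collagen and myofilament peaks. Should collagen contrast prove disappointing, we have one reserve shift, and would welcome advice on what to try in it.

Most reviewers would worry about having too little material in the beam, but millimetre slices should provide plenty.

My concern is that every tissue assignment comes from a single chemical preparation. Processing can disturb the constituents of a specimen unequally, so that something still present stops announcing itself. Brain sections from Alzheimer's model mice offer an example. After paraformaldehyde and formic acid, one amyloid peptide can be undetectable although another fixative reveals it, possibly because the plaques were too weakly fixed.

Your equivalent of that peptide is the collagen repeat. If it stops diffracting, you will underestimate scarring, and a reserve shift spent on longer exposures will not recover it.

In bovine muscle, Technovit 9100 can abolish collagen's periodic peaks, while the (1,0) and (1,1) myofilament peaks remain at about 1.4 times native q. Nobody could infer that from collagen's resilience, or from ethanol alone, which removes the muscle peaks. The cause is unknown and the evidence slight, so for pig this is a suspicion to test.

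Use the reserve shift to compare unprocessed tissue, tissue withdrawn just before embedding, and finished blocks. Look for a 64–67 nm repeat in summed meridional profiles, and seek embedded muscle near 0.25 and 0.43 nm⁻¹. Keep part of every sample in formalin alone, and map those parts if embedding removes the collagen peaks.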